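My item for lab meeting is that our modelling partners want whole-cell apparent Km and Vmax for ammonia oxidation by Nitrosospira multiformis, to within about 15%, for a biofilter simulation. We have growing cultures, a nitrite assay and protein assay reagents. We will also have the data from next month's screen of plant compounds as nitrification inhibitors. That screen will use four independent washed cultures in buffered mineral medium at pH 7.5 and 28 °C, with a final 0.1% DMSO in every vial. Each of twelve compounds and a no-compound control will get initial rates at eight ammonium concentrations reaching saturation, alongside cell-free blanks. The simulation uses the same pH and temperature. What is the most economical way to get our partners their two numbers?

The screen's no-compound series looks like a free source of both numbers. It has four independent cultures, eight concentrations reaching saturation, and the pH and temperature of the simulation. The question is whether anything in those vials makes their kinetics differ from those of untreated cells.

Washing could cost some activity, but any defined whole-cell assay needs it to remove nitrite and residual ammonium. Acidification should be slight during initial rates in buffer. The balance between ammonia and ammonium matters to Km, but matched pH and temperature reduce that to stating the units. Cell-free blanks cover abiotic nitrite. None of these justifies a separate experiment.

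That leaves the solvent. At 0.1% by volume, DMSO is about 14 mM, whereas half-saturation probably lies at tens of micromolar free ammonia or less. Ammonia monooxygenase is known to accept, or be inhibited by, many small uncharged molecules, including organic sulfur compounds. That is background knowledge of the enzyme and does not establish that DMSO inhibits this strain. Still, at such an excess, weak binding would suffice. A competitive inhibition constant as poor as 50 mM would raise apparent Km by 28%, well outside the tolerance, while leaving Vmax and the hyperbolic shape intact.

The screen could not reveal this, because every vial contains DMSO and the blanks contain no enzyme. Four cultures would agree closely on the same biased value. A solvent check at saturating ammonium would also miss competition, so the comparison must include low concentrations. Running the whole curve costs little more and supplies the wanted parameters directly.

The economical plan is therefore to add one DMSO-free series of eight concentrations to each culture on the screening days. This means 32 extra vials on top of 416, with rates normalised to the protein in each suspension. The partners should receive Km and Vmax fitted to those series, with uncertainty across cultures. Solvent bias is a plausible risk of unknown size, and this addition removes it, leaving a good prospect of reaching 15%.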